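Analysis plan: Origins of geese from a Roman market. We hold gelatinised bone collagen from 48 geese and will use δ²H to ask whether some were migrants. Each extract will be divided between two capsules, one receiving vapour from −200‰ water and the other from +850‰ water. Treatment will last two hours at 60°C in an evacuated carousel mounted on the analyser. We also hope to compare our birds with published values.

We expect about 6% of the hydrogen to exchange, within roughly 5–10%, giving a typical pair separation of 60–65‰. We will not base predictions on the conventional 17–25%, even scaled down for mild heating. It derives largely from offline equilibration and may include re-adsorbed moisture. Applying it to our light-water aliquots would raise corrected values by tens of per mil and could distort inferred origins.

Because laboratories disagree about the fraction, our first batch will serve to check this expectation. Every goose will receive its own correction, using a fractionation factor of α = 1:

f = (δheavy aliquot − δlight aliquot) / 1050

δnon-exchangeable = (δlight aliquot + 200f) / (1 − f)

Run acceptance will rest on open keratin standards, caffeine and sealed reference waters, with a precision target of about 2.5‰. Fractions of 5–6% will be accepted as normal. Those near zero will prompt a vapour delivery check, and those well above 11% a check for moisture or contamination. Before pooling published values, we will establish how the samples were equilibrated and whether f was measured or assumed.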